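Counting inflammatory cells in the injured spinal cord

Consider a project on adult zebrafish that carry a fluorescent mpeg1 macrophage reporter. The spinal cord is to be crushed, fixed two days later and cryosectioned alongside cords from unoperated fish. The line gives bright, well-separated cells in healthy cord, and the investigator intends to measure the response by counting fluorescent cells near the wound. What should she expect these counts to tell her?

She can expect to see whether macrophage-lineage cells are present, but the count may be incomplete. In adult zebrafish retina one to three days after ouabain injury, mpeg1:mCherry can miss macrophage-like cells, although it labels every L-plastin⁺ leukocyte in controls. The loss therefore falls on the injured group alone. The evidence is visual, and neither the size nor the cause is established. In crushed cord this is a risk to check, and good labelling of healthy cord cannot rule it out.

Co-stain with anti-L-plastin and DAPI, and count each nucleus surrounded by L-plastin, whether or not the cell carries reporter. Because the antibody also labels other leukocytes, call the cells macrophages only as far as morphology or a second marker, such as mfap4, supports it.

If reporter counts are essential, take about three injured fish at peak response and three controls, and divide reporter-negative L-plastin⁺ cells by all L-plastin⁺ cells in each. Use the reporter if that fraction is small and similar. If it rises after injury, try an antibody against the fluorescent protein, and keep to L-plastin counts unless amplification closes the gap.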